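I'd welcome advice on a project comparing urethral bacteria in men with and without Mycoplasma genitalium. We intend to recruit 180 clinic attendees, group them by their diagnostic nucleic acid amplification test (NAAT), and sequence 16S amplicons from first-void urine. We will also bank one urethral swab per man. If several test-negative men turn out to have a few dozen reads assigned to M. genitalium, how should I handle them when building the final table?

Keep those reads and test the men's banked swabs before fixing your groups. In young, high-risk women tested with Aptima Combo 2, 16S reads can expose chlamydial DNA despite a negative NAAT. That knowledge comes from a handful of cases, and whether it extends to your organism and assay is unsettled, so treat your reads as leads. Deleting them as spillover between libraries would throw those leads away.

1. Use a reference that resolves M. genitalium, and list the test-negative men with reads before any abundance filtering.
2. Extract their banked swabs alongside extraction blanks. Sequencing cross-talk cannot make a separate swab positive.
3. Run species-specific qPCR in triplicate against a non-16S target such as mgpB.
4. Read the blanks first. Amplification there indicates contamination, and the work needs repeating cleanly.

Expect a negative swab wherever cross-talk alone produced the reads, and leave that man among the controls with a note. Keep all NAAT-positive men positive, and add to their group every man whose swab amplifies reproducibly with clean blanks.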